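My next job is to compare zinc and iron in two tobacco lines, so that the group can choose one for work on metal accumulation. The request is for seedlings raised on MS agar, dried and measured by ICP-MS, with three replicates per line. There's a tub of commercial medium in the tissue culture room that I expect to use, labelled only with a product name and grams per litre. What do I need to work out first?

I need to know what's in that tub. Commercial MS can include citrate, although the standard recipe doesn't. In 10-day Arabidopsis, citrate lowers iron and can bring out a zinc difference between genotypes that is otherwise unclear at that age. Whether tobacco does the same isn't established, but it's reason enough to look before trusting a shared medium to even things out.

I'll ask the supplier for the whole formulation and read the iron source too, in case it's ferric citrate. With no citrate, I'll simply use the tub.

If citrate is there, or they won't tell me, I'll weigh out MS from its separate salts and split it three ways, for 0, 50 and 100 µM citrate, all adjusted to pH 5.7. Both lines will go on those three and on the commercial medium. For each metal, I'll calculate the ratio between the lines on every medium and test the line-by-citrate interaction.

Matching ratios will let me keep the tub, and an odd result on the tub alone will send me looking at its other ingredients. If citrate moves the ratios, I'll recommend a line for a stated medium and seedling age.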